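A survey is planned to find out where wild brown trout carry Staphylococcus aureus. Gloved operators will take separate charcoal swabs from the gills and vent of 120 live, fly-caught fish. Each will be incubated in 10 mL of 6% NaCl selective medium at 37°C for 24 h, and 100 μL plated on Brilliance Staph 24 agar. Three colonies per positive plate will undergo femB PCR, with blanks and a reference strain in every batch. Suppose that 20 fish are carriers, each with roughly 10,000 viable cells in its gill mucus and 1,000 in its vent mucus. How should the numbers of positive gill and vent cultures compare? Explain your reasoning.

The first place you lose cells is on the fish, because a swab collects only part of the mucus. More stay in the transport medium or die on the journey, although S. aureus is hardy, and those caught in the fibres can still grow if the swab goes into the broth. If roughly 10% arrive alive, each gill culture starts with 1,000 cells and each vent culture with 100. Even at 1%, you have 100 and 10. Recovery would have to fall to around 0.3% or less before chance alone cost you one or more of the 20 vents, which is unlikely with reasonable swabbing and prompt processing.

Plating 100 μL leaves 99% of the broth behind, but that happens after growth. S. aureus tolerates 6% NaCl well, and even with several hours of lag and a rough doubling time of an hour, ten cells become millions by 24 hours. That puts tens of thousands on the plate. The tenfold starting difference is only about 3.3 doublings, so it disappears from a positive or negative score.

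The remaining concern is that vent flora might suppress the target or supply lookalike colonies that use up your three PCR picks. Salt and 37°C together exclude much of a cold freshwater fish's flora, and the selective, chromogenic agar narrows the field again. Competitors would have to nearly abolish growth or greatly outnumber S. aureus among typical colonies. That could spoil an occasional sample, but there is no reason to expect it routinely.

You should therefore get about 20 positive gill cultures and about 20 positive vent cultures out of 120, from the same fish, with perhaps an occasional missed vent. Enrichment will show that both sites carry the organism, but it won't reveal that the gills carry ten times more. That would need quantitative plating before enrichment.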